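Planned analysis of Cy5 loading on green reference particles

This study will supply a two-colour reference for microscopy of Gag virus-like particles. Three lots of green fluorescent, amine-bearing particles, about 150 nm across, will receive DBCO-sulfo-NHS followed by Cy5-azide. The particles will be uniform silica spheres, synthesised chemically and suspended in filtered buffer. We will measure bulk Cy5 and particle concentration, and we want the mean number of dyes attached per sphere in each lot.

The endpoint will be bound dye divided by total particle count. That ratio misrepresents Gag virus-like particles harvested from human cells, because co-purified extracellular vesicles take most of the amine-directed label while making up a minority of the count. Our spheres are synthetic and never meet cells or culture medium. No vesicles are present, so the particles counted are the particles of interest and the ordinary calculation applies.

1. Each lot will be labelled in triplicate. Control aliquots will receive Cy5-azide without the linker, to measure dye retained without the click reaction.

2. Spheres will be pelleted and washed to remove free dye, then resuspended in a recorded volume of buffer.

3. Particle concentration will be measured by nanoparticle tracking after the last wash, so that handling losses do not lower the apparent loading.

4. Cy5 fluorescence will be converted to molar concentration using standards read in the same buffer at the same settings. Dilution factors will be applied to both dye and particle readings.

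5. For each tube, dyes per sphere will be calculated as C × 6.022 × 10^23 / N, where C is Cy5 in moles per litre and N is spheres per litre.

6. The mean per-sphere value of a lot's controls will be subtracted from each of its labelled replicates. Subtracting on this basis allows for different recoveries between tubes.

7. The three corrected values will be summarised by their mean and standard deviation. The reaction tube will be the unit of replication, with repeat wells and tracking videos averaged within it.

The results table will list each lot's recovered concentration, control value and corrected loading. We will report that loading directly as mean Cy5 molecules per silica sphere and write it on the lot's vials.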